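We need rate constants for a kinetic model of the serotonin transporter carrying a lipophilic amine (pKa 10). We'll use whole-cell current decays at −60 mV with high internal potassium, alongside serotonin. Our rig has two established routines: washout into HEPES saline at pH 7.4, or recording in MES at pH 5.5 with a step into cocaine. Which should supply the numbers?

Your model presumably sets substrate to zero at the wash, yet this substrate can diffuse into the cell. Material stored behind a permeable boundary keeps flowing back, and a model without that store assigns the delay to some other step.

Here, amine entering as free base could later restart transport from outside. The fit would absorb this as a falsely small release constant. The evidence across labs is mixed, so verify it yourself.

Use the second routine throughout. At pH 5.5 there is about 80-fold less free base, although enough can still enter and return to slow a buffer washout. Step from five to ten times Km directly into 100 µM cocaine within 100 ms, for serotonin too, and add some acidic buffer washes to see how much rebinding contributes. The blocker can make the two substrates indistinguishable, at around 3 s⁻¹. If so, assign that rate to the potassium-dependent return, and enter it only as a lower bound on release.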